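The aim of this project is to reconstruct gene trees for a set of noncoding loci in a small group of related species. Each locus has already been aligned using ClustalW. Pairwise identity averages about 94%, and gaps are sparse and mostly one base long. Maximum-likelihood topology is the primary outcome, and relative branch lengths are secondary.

Topologies will be inferred with gaps scored as missing. High identity does not prevent ClustalW from merging nonhomologous positions, which can leave a per-column indel model slightly behind despite its extra information. That model will supply the secondary estimates, because its branch-score advantage can withstand such errors. As the expected margins are small and uncertain, we will simulate comparable loci, discard their gaps, and realign them through our pipeline. Each outcome's final method will be chosen by accuracy on those realigned loci, since true alignments would flatter the indel model.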